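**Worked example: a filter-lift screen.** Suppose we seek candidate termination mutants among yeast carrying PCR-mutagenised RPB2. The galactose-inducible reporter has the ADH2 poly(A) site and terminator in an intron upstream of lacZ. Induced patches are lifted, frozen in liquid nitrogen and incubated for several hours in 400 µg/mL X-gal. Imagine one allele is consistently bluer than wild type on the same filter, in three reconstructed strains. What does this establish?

Let's follow how we get blue. Cleavage and termination inside the intron prevent lacZ expression, so polymerase must read through and the intact RNA must be spliced. Could faster splicing explain the colour? It could rescue some transcripts awaiting cleavage, but only after polymerase has passed the poly(A) site and reached the 3′ splice site. To dominate, splicing would have to be substantially limiting and improved by this allele. That is possible, but poorer use of the terminator is the simpler reading for an RPB2 mutant.

Now we check the handling. Galactose drives the promoter in both strains, so stronger induction could contribute, although polymerase mutations more often impair it. Liquid nitrogen permeabilises both on the same filter, and with comparable patches we have little reason to expect a consistent difference. Yeast has no appreciable endogenous activity on X-gal, and hours of incubation would tend to compress differences as the colour saturates. Three reconstructed strains make a background mutation unlikely.

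We have therefore established that the allele reproducibly increases reporter output, making it a sound candidate readthrough mutant, which is what we were screening for. Colour alone gives neither the size nor the mechanism of the defect, so we would next measure uncleaved and downstream RNA at native ADH2.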